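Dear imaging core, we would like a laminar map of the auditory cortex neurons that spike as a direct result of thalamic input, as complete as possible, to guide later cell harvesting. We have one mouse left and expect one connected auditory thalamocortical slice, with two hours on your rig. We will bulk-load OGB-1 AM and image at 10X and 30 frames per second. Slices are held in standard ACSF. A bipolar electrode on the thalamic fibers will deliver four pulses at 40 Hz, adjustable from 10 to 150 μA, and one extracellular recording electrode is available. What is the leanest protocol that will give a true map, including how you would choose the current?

Calcium imaging identifies a pathway's targets when the stimulus is the only thing making cells fire, or when timing separates direct from relayed spikes. Neither is assured here. Four pulses at 40 Hz in standard ACSF can ignite recurrent cortical activity, and a 33 ms frame cannot resolve an extra synapse. Trial-to-trial reliability will not rescue the map, because network bursts can recruit the same cells repeatedly.

Turning the current down would avoid bursts, but would also leave many thalamic fibers unstimulated. Raising calcium and magnesium instead suppresses polysynaptic recruitment while largely preserving direct transmission, allowing stronger stimulation. It also raises spike threshold, so some marginal cells will be lost. Your extracellular electrode supplies the missing timing, since direct responses follow each pulse at short, fixed latency, whereas network firing is variable and outlasts the train.

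Stronger current also risks driving corticothalamic axons backward, creating false targets in deep layers. Those spikes survive glutamate receptor blockade, so a final drug application identifies them without needing washout. Bleaching should be minor with brief acquisitions, and ordinary neuropil subtraction and averaging should handle much of the background at 10X, although occasional single spikes will be missed.

Equilibrate for 20 minutes in ACSF containing 4 mM calcium and 4 mM magnesium. Recording in layer 5, step upward from 10 μA and use the highest current giving no late, variable firing. Image 30 trains across all layers, 30 seconds apart, discarding burst trials. Repeat in 20 μM DNQX plus 50 μM APV and exclude persisting responders. I am fairly confident the map will be predominantly direct, though it will undercount weakly driven cells.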